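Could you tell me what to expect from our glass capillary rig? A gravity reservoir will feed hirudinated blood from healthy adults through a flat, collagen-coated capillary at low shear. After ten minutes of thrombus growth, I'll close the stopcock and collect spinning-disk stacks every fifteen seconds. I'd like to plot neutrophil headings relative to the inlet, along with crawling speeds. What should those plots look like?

Expect slow crawling and no preference for the inlet. Healthy neutrophils around these thrombi do favor upstream movement while blood flows, but closing your stopcock stops that flow, which slows them and abolishes the bias. The plots could make your healthy donors look abnormal.

Put the fluorescent labels into the blood, set the reservoir height to give a wall shear rate of 100 s⁻¹, and top it up to hold that level. Take fewer slices if acquisition is difficult, and leave the stopcock open for the whole recording.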